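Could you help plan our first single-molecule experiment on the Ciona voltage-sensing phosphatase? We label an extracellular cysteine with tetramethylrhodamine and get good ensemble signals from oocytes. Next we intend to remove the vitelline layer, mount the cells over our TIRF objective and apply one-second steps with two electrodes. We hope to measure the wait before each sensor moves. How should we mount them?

Rest the oocytes on a cushion of high-molecular-weight polyethylenimine (PEI), which keeps conducting saline beneath the membrane while leaving it within TIRF range. On naked glass the membrane seals down and charges late, inflating your waiting times however fast the electrodes look. A BSA block adds only nanometres of clearance. Do not let PEI's positive charge put you off.

1. Take a piranha-cleaned coverslip stored in water, blow it dry with nitrogen and fit a cured silicone well.
2. Add PEI averaging 750,000 in molecular weight, at about 8.6 mg/mL in oocyte saline, pH 7.4, and wait 30 minutes.
3. Flush repeatedly with saline, then settle a freshly peeled oocyte into the filled well.
4. Using separate oocytes stained with di-8-ANEPPS, measure bottom-surface charging on PEI and on bare glass. Modify the coating or reduce contact until charging outpaces sensor movement severalfold.
5. Check that individual fluorophores are detectable and that their average matches your ensemble signal.

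Support is mainly for long steps like yours. Cross-check any rapid component with cut-open fluorimetry.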